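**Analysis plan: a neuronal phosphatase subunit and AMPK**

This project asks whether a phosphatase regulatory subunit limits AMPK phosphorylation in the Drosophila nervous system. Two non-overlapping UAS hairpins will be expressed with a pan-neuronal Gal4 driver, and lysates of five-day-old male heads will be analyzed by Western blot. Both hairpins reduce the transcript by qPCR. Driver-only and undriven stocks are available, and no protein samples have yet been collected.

**Reference group.** Each knockdown will be compared with a driven GFP hairpin, matched as closely as possible for insertion site, vector, hairpin type and background. Hairpin expression can itself elevate head phospho-AMPK about two- to threefold, so both knockdowns could exceed the parental controls without any contribution from the subunit.

**Design.** Three driven hairpins against unrelated genes will indicate between-line variation. Parental controls will be retained. All genotypes will be reared concurrently and represented on every gel, with phospho-AMPK, total AMPK and tubulin quantified.

**Estimates.** Log normalized signal will be modeled by genotype and gel. The primary contrast is knockdown/GFP, reported with a 95% confidence interval. GFP/driver-only will estimate the nonspecific increase. Because prior evidence is sparse and based on tubulin normalization, both contrasts will be calculated relative to tubulin and to total AMPK.

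**Decision rule.** Increases clearly above the control hairpins will prompt confirmation by neuron-specific CRISPR. Increases within their spread will be reported as neither supporting nor excluding a specific role.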